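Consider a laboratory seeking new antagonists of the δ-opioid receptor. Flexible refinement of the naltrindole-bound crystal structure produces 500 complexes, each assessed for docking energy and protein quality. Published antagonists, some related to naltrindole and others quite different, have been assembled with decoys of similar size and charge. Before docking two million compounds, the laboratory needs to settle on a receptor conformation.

The conformation should be chosen by benchmarking a diverse shortlist. Demanding the crystallographic pose seems prudent, but only the cavity enters the screen. One molded around an inverted ligand, or one without the usual ionic contact, may suit other antagonists well. One molded around the correct pose may admit little beyond naltrindole's relatives.

Begin with about 25 complexes that lead on the equally weighted, normalized scores. Express each as an interaction fingerprint, a row of bits marking contact types at each residue. The distance between two fingerprints is 1 − (bits set in both / bits set in either). Cut a hierarchical tree near 0.6, aiming for a handful of branches, and take the best-scoring complex from each. A branch with a single member still counts.

Next, dock the antagonists and decoys into these representatives and the unrefined crystal. Prefer whichever recovers the desired families earliest, and confirm it with unused antagonists, since the evidence spans few receptors and one docking program. Unusual poses can also screen badly, and without enough known actives, fingerprints cannot reveal the winner.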